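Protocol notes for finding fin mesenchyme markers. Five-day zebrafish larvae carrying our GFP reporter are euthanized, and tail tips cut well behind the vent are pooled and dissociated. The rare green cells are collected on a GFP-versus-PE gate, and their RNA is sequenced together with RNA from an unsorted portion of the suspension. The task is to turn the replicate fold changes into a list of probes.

Whole-larva sorts can carry digestive cells whose abundant enzyme transcripts bury real markers. These tail tips contain no viscera, so the ordinary reading applies.

1. **Rank consistently enriched genes by fold change.** Agreement between replicates screens out noise.
2. **Review stress-associated hits.** Cutting and sorting can induce them.
3. **Check that established fin mesenchyme genes are enriched.** This confirms the identity of the sort.
4. **Make probes from the top downwards and stain intact larvae.** The leaders are your best candidates, and staining shows their specificity.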